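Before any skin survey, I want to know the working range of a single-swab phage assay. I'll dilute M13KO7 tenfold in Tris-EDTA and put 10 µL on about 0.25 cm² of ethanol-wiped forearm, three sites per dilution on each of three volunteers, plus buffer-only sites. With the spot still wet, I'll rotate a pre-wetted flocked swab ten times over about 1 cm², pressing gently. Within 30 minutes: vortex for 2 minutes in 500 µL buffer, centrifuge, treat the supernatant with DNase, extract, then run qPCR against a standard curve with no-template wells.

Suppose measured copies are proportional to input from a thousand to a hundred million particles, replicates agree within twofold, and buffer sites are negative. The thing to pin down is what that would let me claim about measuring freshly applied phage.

A swab may leave much of the phage on the skin, and further losses occur during elution and extraction. To spoil the working range, however, the fraction lost would have to change with dose or vary widely between sites. Proportionality over five orders of magnitude, with twofold agreement, shows that it does neither to any great extent. Swabbing a still-wet spot over four times its area also favours recovery. A constant loss would lower every reading by the same factor, which can be estimated by comparing measured copies with the known input.

That estimate depends on the units. M13KO7 has a single-stranded genome, so a double-stranded standard can introduce a roughly twofold offset, and infectious titres can undercount particles. Neither affects proportionality. Free DNA should contribute little after DNase, and negative buffer sites argue against background from skin or handling.

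The result would support the claim that one swab quantifies freshly applied M13KO7 on ethanol-wiped forearm from a thousand to a hundred million particles per site, with about twofold repeatability in these volunteers. Raw readings are recovered DNase-resistant genomes, which can be converted to applied particles using the skin dilution series as calibration. A thousand is the lowest validated input, and the detection limit may be lower. Spiking the same inoculum directly into buffer would isolate the swabbing loss if that figure is wanted. The claim would not yet cover infectivity, dried deposits, resident phage or other phage types.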